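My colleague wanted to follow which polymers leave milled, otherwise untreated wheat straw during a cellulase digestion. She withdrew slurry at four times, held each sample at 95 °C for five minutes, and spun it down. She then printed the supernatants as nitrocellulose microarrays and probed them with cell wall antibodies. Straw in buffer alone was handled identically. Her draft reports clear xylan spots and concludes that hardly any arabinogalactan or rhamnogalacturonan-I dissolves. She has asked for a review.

The conclusion is not yet supported. Un-pretreated grasses shed pectic arabinogalactans into plain buffer, and a short heat stop can remove much of that signal, probably by precipitating proteins that carry the glycans. An array can only display what remains in the liquid. Her controls were heated too, so they cannot expose the loss, and removing the straw before heating is unlikely to prevent it.

I recommend repeating the time course with a cold stop.

1. Prepare enzyme-only blanks and replicate straw controls without enzyme, plus an extra set of straw controls to be heated.
2. Put each time point on ice for 5 minutes, then spin at 4,000 × g for 15 minutes at 4 °C.
3. Filter the cold liquid through low-binding 0.2 µm membranes. Snap-freeze single-use portions for storage at −80 °C, and lyophilize any that need concentrating.
4. Assay total sugar in a spare portion, and thaw the rest on ice just before printing. Print a common dilution to compare release, or equal sugar to compare composition. For a supporting composition ELISA, dry 300 ng of glucose equivalents per well.
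5. Compare heated with unheated controls for every antibody group. Heat is acceptable only where they match within replicate variation.
6. Check for digestion during drying, since chilled enzyme survives. Add a little soluble substrate to clarified control liquid, and print it with and without freshly added enzyme. If enzyme weakens the spots, read that substrate's epitopes from a heat-inactivated portion, keeping unheated liquid for pectins and arabinogalactans.
7. Verify hydrolysis with a reducing-sugar assay, because short fragments are poorly retained and good digestion can weaken a spot.

The comparison in step 5 decides whether her existing arrays are usable. Evidence for the loss is limited, and its size may depend on buffer and tissue, so she cannot rescue the old values with a correction factor.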